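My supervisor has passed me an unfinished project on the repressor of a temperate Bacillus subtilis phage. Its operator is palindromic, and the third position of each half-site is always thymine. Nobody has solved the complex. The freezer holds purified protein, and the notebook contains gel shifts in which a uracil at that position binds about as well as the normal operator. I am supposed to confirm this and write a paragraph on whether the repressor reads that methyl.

A Kd reports the net energy of whichever complex forms. If losing a methyl lets the repressor distort the DNA and regain energy elsewhere, two different complexes could give the same number. Repeating the uracil titration cannot reveal that, so I need a second methyl comparison and a look at the complexes.

1. I will order duplexes of about 60 base pairs with T:A, U:A, C:G or 5-methyl-C:G at position three, leaving the other half-site unchanged as a control.

2. I will measure all four affinities in replicate, using competition against the labeled reference if weak complexes fall apart in the gel.

3. I will calculate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)], taking RT as 0.59 kcal/mol at 25 °C, and judge both against replicate error.

4. I will label one end of one strand and footprint the thymine, uracil and methylcytosine duplexes with DNase I, without repressor and at saturation. The free lanes come first, because they show what the substitution itself does. Differences appearing only with protein indicate an altered complex, while protection of the untouched half-site confirms occupancy. Matching gel-shift mobility cannot exclude local distortion.

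5. I will read everything together. Methylcytosine rescue with a normal footprint supports recognition despite the uracil result. An altered uracil footprint means that its Kd cannot isolate the methyl's native contribution. If neither comparison shows an effect, binding stays specific and the footprints match, an important contact is unlikely. If both cytosine duplexes lose specific binding, failed rescue is inconclusive, since that swap changes other groups too.

The precedent is just one position in one protein, and compensation is inferred. DNase I also misses some rearrangements, and rescue could reflect DNA shape. For now, my paragraph can say only that uracil has little net effect on affinity and that contact remains unresolved.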